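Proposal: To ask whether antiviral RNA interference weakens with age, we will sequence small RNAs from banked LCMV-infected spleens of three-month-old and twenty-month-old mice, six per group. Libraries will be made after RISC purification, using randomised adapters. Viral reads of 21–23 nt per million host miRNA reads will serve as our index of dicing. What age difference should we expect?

Review: The index assigns an origin to each viral RNA from its length. Whenever related molecules overlap on the one scale being measured, their sum gets credited to the one we had in mind. In capillary electrophoresis, for instance, free plasmid can travel with DNA-loaded lipid particles, so integrating the peak exaggerates the free DNA.

Your window also has a second occupant. LCMV-infected spleen is rich in 5′-terminal viral RNAs that begin with a non-templated G and appear largely independent of Dicer. Most are 20 nt, but some reach 21 nt, and RISC purification retains them. The index will therefore run high by an unknown amount. I cannot predict the age difference, but old mice that simply accumulated more of these fragments would seem better at dicing.

Please specify local alignment to complete segment ends, allowing up to three soft-clipped bases and including them in read length. Flag reads that start at a terminus with the extra G, and compare ages with and without them. Claim siRNAs only if the remainder peaks near 22 nt on both strands. Keep all other terminal reads, because likely Dicer products concentrate there too.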